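Screening genomes against a database is meant to tell you which bacteria carry a gene. In Yersinia enterocolitica, it can miss ail in every carrier while finding other genes, probably because the stored version differs too much. Success on some targets cannot vouch for a negative on another, which brings me to your plan.

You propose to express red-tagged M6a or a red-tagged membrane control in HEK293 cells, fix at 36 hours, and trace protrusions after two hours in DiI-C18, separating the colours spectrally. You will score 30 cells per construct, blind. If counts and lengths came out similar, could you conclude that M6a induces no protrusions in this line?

I'm afraid you couldn't. Your dye is the database search, and crisp ordinary filopodia are the other genes that it finds. The structures you care about are tubules just 100–200 nm across, which DiI can fill poorly. Selective partitioning of the dye may be responsible, though that is unproven. You could dismiss a real effect because the undercount falls chiefly on the M6a cells, however evenly you stain.

Please leave out the DiI and trace the red tags, making sure that your control reaches the surface without tubulating it. If you want a common stain, try NBD-C6-sphingomyelin at 5 µM in PBS for 1–3 hours, rinse without detergent, and check its reach against the tag. Fixation could hide an effect too, so compare red-channel counts and lengths before and after it in both groups. Should either fall, do the experiment live.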